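When a method cannot separate a compartment from its surroundings, the compartment gets credit for both.

To count bacteria inside macrophages, microbiologists kill those outside with gentamicin and plate the rest. Too mild a treatment leaves external survivors, which can outnumber the bacteria really engulfed and make uptake look much greater.

Ant surveys may suffer the same confusion inside out. Researchers want the bacteria living on a fungus-farming ant's exterior, but extracts of the entire insect include close relatives from its gut. The list of surface carriers could then grow too long.

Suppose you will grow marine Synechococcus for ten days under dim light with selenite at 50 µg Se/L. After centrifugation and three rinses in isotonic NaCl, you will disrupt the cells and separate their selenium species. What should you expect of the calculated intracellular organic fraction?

This extraction also erases a boundary, so match the parts.

- **Intended signal:** Engulfed bacteria and the ant's surface residents correspond to internal selenium.
- **Intruder:** External survivors and gut bacteria correspond to selenite on the cell envelope.
- **Separation:** Adequate antibiotic and dissection correspond to an effective wash.

Suspect an organic fraction that is too low, making metabolism seem sluggish. Saline leaves selenite on some marine algae, although this cyanobacterium needs checking.

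Selenite cannot be killed or dissected away, so it must be displaced. In those algae, phosphate removes more while retaining most organic selenium. Add 25 mM sodium phosphate, pH 7.5, to each of three cold, isotonic centrifugal washes. Using one pooled culture, compare cell extracts after each wash against saline-only controls. Success should appear as a lower selenite plateau with steady organic peaks. If those shrink too, adjust salinity or spin force.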